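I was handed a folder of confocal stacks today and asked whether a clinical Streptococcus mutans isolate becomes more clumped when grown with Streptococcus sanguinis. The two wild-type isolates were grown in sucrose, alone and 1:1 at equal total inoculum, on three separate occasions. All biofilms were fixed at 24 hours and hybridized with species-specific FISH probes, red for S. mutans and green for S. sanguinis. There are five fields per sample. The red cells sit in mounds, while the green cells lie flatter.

I should analyze these stacks as they stand, comparing each species in the mixture with the same species grown alone.

Red mounds did make me pause. When cells grow while carrying a fluorescent protein construct, that construct can cause one isolate to aggregate and leave another unaffected, without any warning from biomass measurements. In such an experiment I would want each isolate made with each reporter and imaged against its parent before anyone picked a pair.

Here, though, the colors arrived after fixation. These biofilms were built by wild-type cells, and the probes cannot have influenced growth that had already ended. Making four reporter strains would test something that was never in the wells.

I will segment each channel consistently across single and mixed samples, then measure aggregate size, height, volume per area and overlap. I will look through the side views to see which species lies on top. After averaging the fields within each sample, I will treat the three occasions as my replicates and report whether the S. mutans mounds enlarge when the partner is present.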